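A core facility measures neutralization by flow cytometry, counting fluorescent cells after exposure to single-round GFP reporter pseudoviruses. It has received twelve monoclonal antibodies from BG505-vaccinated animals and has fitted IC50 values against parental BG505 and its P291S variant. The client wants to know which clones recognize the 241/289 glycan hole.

Ordinarily, P291S escape is scored as hole recognition, but this substitution also blocks C3/V4 antibodies. Fluorescence reports entry, so both kinds of escape look identical.

Separating them therefore takes additional mutants. Compute 100 × parent IC50 / mutant IC50 for separate 241, 289 and 465 knock-ins and C3/V4 mutants, flagging values under 50%.

Sensitivity to 241 without C3/V4 effects favors the hole, pending footprints excluding fusion-peptide binding. Sensitivity at 357–360 or 396 indicates the C3 region. Within that group, needing glycans 339/392 while tolerating 241 favors C3/V4. Being blocked by only the 465 knock-in tentatively favors C3/465, since T465N is untested on guinea pig C3/V4 antibodies.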